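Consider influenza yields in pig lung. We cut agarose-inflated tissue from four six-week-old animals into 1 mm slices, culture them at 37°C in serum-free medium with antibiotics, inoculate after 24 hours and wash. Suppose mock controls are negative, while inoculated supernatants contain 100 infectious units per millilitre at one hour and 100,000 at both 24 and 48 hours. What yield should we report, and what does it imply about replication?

Let's start with what the titration sees. It counts infectious virus in the medium, whether newly made or left from the inoculum. Negative mocks argue against resident virus or tissue toxicity producing the signal, but they cannot tell us about carryover.

So could agarose and airways hold inoculum through the wash and release it later? Suppose, roughly, we have a 50 µL slice in 1 mL of medium. It would need to retain two million releasable infectious units per millilitre of tissue, more once we allow for decay, while leaking only a thousandth of that into the first sample. Retained virus also loses infectivity at 37°C. Without replication, we would expect a low titre, perhaps a modest bump, and then a decline. A thousandfold rise held through 48 hours is very hard to get that way unless the inoculum was enormous.

Does the plateau mean production stopped? We are measuring the balance of release and loss, so a steady titre can reflect continuing production offset by decay, with susceptible cells becoming depleted or interferon limiting spread. These time points cannot separate those explanations or count the replication cycles.

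We should report 10^5 infectious units per millilitre at both 24 and 48 hours, a thousandfold or 3-log increase over the one-hour baseline, whose subtraction is negligible. We should not add the two readings as though they were separate harvests. The slices support productive replication, with the titre reaching its observed plateau by 24 hours.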